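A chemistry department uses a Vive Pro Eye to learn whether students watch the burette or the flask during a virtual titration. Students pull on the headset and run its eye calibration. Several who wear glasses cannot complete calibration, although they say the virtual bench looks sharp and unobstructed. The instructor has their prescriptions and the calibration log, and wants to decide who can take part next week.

**1. Should the instructor set a prescription cutoff?**

No, because that could exclude trackable students. As the headset goes on, glasses can fold its lower rubber light-blocking flaps against the headset lenses, covering the infrared illuminators that the tracker needs. This can leave the view unobstructed, so a sharp bench does not rule it out.

**2. What should happen at the next fitting?**

Warm the headset beforehand, and check that its lenses and the glasses stay free of fog. Fold the flaps down, ease the headset over the glasses, confirm that the flaps stayed down, and calibrate. After a failure, remove the headset, check flaps and fog, and retry before trying the student's own contacts. These fixes rest on informal observation, so log whether they help.

**3. Does passing calibration mean that burette and flask can be distinguished?**

It does not, since glasses reduce accuracy and precision even after careful fitting. Check each eye against known targets, and size both gaze regions from pilot data that include glasses wearers.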